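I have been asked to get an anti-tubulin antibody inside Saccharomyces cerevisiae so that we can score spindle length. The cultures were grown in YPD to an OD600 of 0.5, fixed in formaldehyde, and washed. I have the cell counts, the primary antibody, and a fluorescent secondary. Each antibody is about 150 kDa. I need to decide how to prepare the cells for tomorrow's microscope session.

Would digesting the wall be wasted work? It would have no demonstrated benefit if I were loading living yeast with Xfect peptide, which carries even very large proteins into intact cells about as well as into spheroplasts. But my cells are fixed. These antibodies must reach tubulin by diffusion, and the wall and membrane obstruct them. Ordinary immunofluorescence preparation is right. I will digest with Zymolyase in sorbitol buffer, attach the cells to coated slides, permeabilize, block, and stain, keeping one well without primary antibody to judge background.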